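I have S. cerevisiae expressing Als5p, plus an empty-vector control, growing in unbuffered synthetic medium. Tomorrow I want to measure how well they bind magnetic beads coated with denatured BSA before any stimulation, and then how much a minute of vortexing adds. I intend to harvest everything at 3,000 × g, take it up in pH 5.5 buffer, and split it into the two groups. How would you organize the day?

Keep your baseline cells out of the centrifuge. Even one harvest with careful resuspension can activate Als5p enough to bring binding close to double. Those cells still respond to vortexing, so the experiment would look successful while understating the full response.

Check your cultures' pH and assay them directly. If you need pH 5.5, regrow them in medium buffered with 50 mM MES. Divide each culture three ways, always in its own medium:

- Leave U untouched.
- Spin S and resuspend it gently.
- Treat V like S, then vortex for one minute at 2,500 rpm.

Pipette 1 mL portions slowly, add one bead per ten cells, and shake at 170 rpm for a fixed time of up to ten minutes before counting bound cells. Use triplicates from two or more cultures. The empty-vector strain should show no activation.

U is your baseline, and V/U is total inducibility. Your original design gives only V/S. S/U shows what harvesting adds, which is worth measuring because evidence across strains and spin settings is thin.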